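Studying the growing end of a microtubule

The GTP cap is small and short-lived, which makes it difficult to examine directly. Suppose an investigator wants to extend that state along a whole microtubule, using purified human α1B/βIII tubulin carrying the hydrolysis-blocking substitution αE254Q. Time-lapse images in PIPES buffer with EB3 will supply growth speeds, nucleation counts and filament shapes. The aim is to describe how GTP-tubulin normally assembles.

Every dimer in this lattice would carry the same substitution, and even this mild one alters assembly. Pure αE254Q elongates about half again as fast as wild type, nucleates almost three times as fast and grows more curved with EB3. Its stability and even EB3 coating make these artifacts easy to overlook. Pure αE254N has different faults, growing slowly and binding EB3 in segments. A mixture of 20% αE254Q and 80% αE254N, however, grows, nucleates and stays straight essentially like wild type. For seeded growth, therefore, combine 2 µM αE254Q with 8 µM αE254N and 1 mM GTP.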